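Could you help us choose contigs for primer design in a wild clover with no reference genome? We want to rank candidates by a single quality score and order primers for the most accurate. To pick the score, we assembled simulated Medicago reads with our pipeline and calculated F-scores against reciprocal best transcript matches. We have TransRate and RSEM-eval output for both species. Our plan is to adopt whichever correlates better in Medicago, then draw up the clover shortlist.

Your shortlist rests on that choice of scorer, which could be decided by contigs you would never order primers for. Redundant contigs can surrender their reads to longer ones and score at the bottom despite being accurate, depressing one tool's correlation more than the other's.

1. In Medicago, plot both scores against F. Flag TransRate's lowest value and, provisionally, nonpositive RSEM-eval impacts. Check that accurate flagged contigs lack assigned reads and are contained elsewhere.

2. Calculate Spearman correlations, with ties averaged, on all matched contigs. Repeat after removing every contig flagged by either program.

3. Record both comparisons with their sizes, correlations, differences and paired bootstrap intervals, plus the flag rules and counts. Keep the full one, because the filtered one selects on the scores being judged.

4. If the same tool leads in both, rank the clover candidates with it. Otherwise, there is no overall winner. The filtered result speaks to grading read-supported candidates, but a cautious shortlist would favor those both tools rate highly.

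Before abandoning a bottom-scored target, look for a longer contig containing it.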